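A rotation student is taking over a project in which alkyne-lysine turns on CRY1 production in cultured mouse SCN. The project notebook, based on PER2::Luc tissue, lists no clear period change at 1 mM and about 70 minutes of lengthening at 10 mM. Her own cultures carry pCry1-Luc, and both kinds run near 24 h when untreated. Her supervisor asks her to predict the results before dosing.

**Do the matching baselines justify reusing the notebook's values?**

No. PER2::Luc modifies a CRY1 binding partner, and that line appears less sensitive to induction than pCry1-Luc, whose PER2 is native.

**What should she predict at 10 mM?**

She should add 40–60 minutes and predict roughly two hours, approaching double the old response.

**Can she skip 1 mM?**

No. The effective threshold can fall too, so she should expect nearly an hour of lengthening there. Since supporting evidence is slim, she should check both lines together using one virus preparation.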